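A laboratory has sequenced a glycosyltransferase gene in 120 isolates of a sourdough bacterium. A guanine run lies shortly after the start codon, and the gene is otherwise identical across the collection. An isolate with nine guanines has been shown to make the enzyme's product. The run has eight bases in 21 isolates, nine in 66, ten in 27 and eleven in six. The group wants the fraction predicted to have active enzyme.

Replication slippage changes a run from a proven active length r to some length n, displacing the downstream sequence by d = n − r bases. Because codons are triplets, three cases follow.

When d is zero, the protein is the one already shown to work, so the prediction is ON. When d is not divisible by three, downstream codons are read in the wrong frame, and a shift early in the gene predicts OFF. When d is a nonzero multiple of three, the frame survives but the protein gains or loses residues. That can abolish activity, so such a length would need its own assay before being counted.

Here r is nine, and the observed lengths give d values of −1, 0, 1 and 2. The third case never occurs. Every in-frame isolate encodes exactly the demonstrated enzyme, and all the others carry early frameshifts.

The ordinary reading-frame rule therefore applies. Call the 66 nine-base isolates ON and the other 54 OFF, and report a predicted active fraction of 66/120, or 55%.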